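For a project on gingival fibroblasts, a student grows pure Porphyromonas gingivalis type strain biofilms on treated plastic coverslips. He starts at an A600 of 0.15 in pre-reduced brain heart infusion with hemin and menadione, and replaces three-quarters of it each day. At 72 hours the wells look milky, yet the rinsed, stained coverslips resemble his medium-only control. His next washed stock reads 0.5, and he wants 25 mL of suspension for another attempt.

**1. Should he add more cells to make up for those removed during feeding?**

No, he should try fewer first. Milky wells with bare coverslips point to failed attachment, and a heavy inoculum can suppress biofilm formation in this system. Had the wells stayed clear, he would suspect failed growth and examine viability and oxygen exposure.

**2. How should he set up the next attempt?**

He should aim for an A600 of 0.01, which establishes well even with daily medium replacement. The stock required is (0.01 × 25 mL)/0.5 = 0.5 mL, added to 24.5 mL of medium. He keeps the same feeding schedule for 72 anaerobic hours, then rinses gently once with PBS.

**3. How can he tell whether that density suits his system?**

He must test it, since only one laboratory's observation supports the trend and no failure threshold is known. With three separately grown cultures, he should try 0.003, 0.01, 0.03, 0.1 and 0.3, then keep the density that reliably retains the most crystal violet above the medium-only control.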